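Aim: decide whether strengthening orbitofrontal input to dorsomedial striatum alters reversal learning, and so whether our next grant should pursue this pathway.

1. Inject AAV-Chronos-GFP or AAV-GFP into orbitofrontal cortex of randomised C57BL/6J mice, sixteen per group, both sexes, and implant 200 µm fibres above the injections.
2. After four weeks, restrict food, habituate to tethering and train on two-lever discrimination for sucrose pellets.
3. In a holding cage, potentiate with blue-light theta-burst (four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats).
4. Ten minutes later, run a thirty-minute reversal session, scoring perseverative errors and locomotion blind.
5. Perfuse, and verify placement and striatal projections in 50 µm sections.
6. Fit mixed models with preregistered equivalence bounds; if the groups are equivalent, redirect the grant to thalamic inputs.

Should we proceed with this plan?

Step 3 assumes that theta-burst stimulation will strengthen these synapses, and I want to examine why it should. The pattern comes from hippocampal pyramidal cells, where bursts depolarise the target enough to unblock NMDA receptors while inhibition briefly weakens. Striatal projection neurons rest at very negative potentials, need convergent input to depolarise, and generally require suitably timed dopamine for potentiation. Theta bursts can potentiate them under some conditions, but repeated cortical drive can also cause endocannabinoid-mediated depression. In a holding cage, with no paired reward, I could expect strengthening, weakening or no lasting change.

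Nothing in the plan distinguishes those outcomes. Histology shows that the projection exists, and equivalence bounds show only that behaviour was similar. You could therefore abandon the pathway without ever having strengthened it.

Fibre position adds a separate problem. Light above the injections drives orbitofrontal cell bodies, recruiting local circuits and outputs to the amygdala and thalamus as well as the striatum. Even a clear behavioural difference could not be assigned to the striatal input.

Other worries hold up less well. Chronos is fast enough for 50 Hz, and four weeks is reasonable for expression. The GFP group covers light, heating and tethering, while locomotor scoring addresses gross changes in activity. The ten-minute delay should let immediate firing effects subside, although any potentiation must then last at least forty minutes.

I would proceed only after two changes. First, move the fibres over the orbitofrontal terminals in dorsomedial striatum, which improves specificity, although spikes may still travel back to the cortex. Second, in a small awake pilot with the same training and holding conditions, record light-evoked striatal synaptic responses before induction and for at least forty minutes afterwards, starting the main cohort only once the protocol gives lasting potentiation. I cannot predict which way these synapses will move, but I am confident that the current plan carries a substantial risk of redirecting the grant on an uninterpretable null result.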